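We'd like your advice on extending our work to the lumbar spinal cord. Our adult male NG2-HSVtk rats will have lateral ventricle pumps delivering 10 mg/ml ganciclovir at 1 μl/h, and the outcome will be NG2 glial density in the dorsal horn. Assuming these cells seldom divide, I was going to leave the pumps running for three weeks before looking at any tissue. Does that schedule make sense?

Look at two days first. A low resting division rate is a poor reason to wait, because it does not limit killing once treatment is under way. In the hippocampus of these rats, your infusion eliminates more than 99% of NG2 glia within two days, although under 1% normally divide. By then, roughly three quarters of hippocampal neurons are damaged or lost, so your animals could have serious brain injury long before you examine the cord.

That pace of depletion isn't established for tissue as far from the ventricles as yours. Results also differ from lab to lab, so start with a pilot.

Give transgenic littermates either ganciclovir or vehicle for two days. Collect the lumbar cord and the brain. Count cells positive for both NG2 and Olig2, since NG2 alone would include pericytes, in the dorsal horn and hippocampus on the infused side. For each region, calculate depletion as 1 − (treated density ÷ vehicle density), and inspect the hippocampal neurons too.

Choose the infusion length once you have those counts in hand.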